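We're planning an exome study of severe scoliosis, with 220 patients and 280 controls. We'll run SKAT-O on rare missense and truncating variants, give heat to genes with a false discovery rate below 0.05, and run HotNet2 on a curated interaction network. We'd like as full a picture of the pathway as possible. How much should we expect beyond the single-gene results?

Your genes must clear a fixed score before their connections count for anything. Whenever a pass mark suits the strongest examples, its mistakes fall on real but faint ones, and the survivors make it seem that only strong ones exist. The pocket-finding program FTMap has this trouble: its usual probe count rejects many true drug sites in membrane receptors, probably in part because rival sites draw probes away.

With 500 subjects, your faint cases are causal genes carried by a handful of patients. Many will rank well without reaching significance, and too little heat diffuses from neighbours to bring them back. So expect little gain, and a misleadingly small pathway. With fewer than 20 heated genes, you may get no run at all.

Think of HotNet2 as a filter on a shortlist that has to reach past significance. Keep network genes with q < 0.5, and if there are fewer than 20, which is likely, use the 20 smallest p-values. Set their heat to −log p and the rest to zero. Twenty is a workable floor from simulations, with no claim to be optimal, but don't pad to 50 or 100, which can leave fewer than half of your reported genes causal.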